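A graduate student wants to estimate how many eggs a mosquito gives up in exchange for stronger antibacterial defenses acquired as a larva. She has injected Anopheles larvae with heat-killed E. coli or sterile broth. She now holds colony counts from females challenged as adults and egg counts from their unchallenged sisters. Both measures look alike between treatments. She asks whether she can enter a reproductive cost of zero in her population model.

**1. Do her data justify a cost of zero?**

They do not. Her females gained no detectable protection, so their eggs cannot reveal its price. Killed bacteria can fail here, apparently because a larval stimulus has to remain present through metamorphosis.

**2. How should she obtain protected females?**

She should inject early fourth instars with about 34,000 colony-forming units of live, tetracycline-sensitive E. coli in 69 nL. She also needs untreated, broth, heat-killed and bead groups, the last receiving 1 µm carboxylate-modified microspheres at 0.2% solids. She should challenge five-day-old adults with resistant E. coli and plate them on tetracycline a day later. Once she confirms protection, typically a drop in load of somewhat over half, she can compare their sisters' eggs.

**3. What do the beads contribute to her estimate?**

They provide lasting stimulation without infection, which helps separate the cost of defense from damage by bacteria. Evidence for persistence is limited, so she should also check unchallenged adults for surviving bacteria and raised hemocyte counts. Her model should not assume that better clearance improves survival.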